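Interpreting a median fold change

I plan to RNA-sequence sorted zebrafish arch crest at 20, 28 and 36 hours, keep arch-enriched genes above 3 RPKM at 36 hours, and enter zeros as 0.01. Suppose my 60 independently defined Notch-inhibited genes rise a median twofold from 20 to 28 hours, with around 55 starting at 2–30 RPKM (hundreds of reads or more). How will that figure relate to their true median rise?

A fold change becomes unreliable when its denominator approaches zero. A gene entered as 0.01 RPKM that reaches 1 RPKM appears to rise a hundredfold, a figure set by the substituted value. For this to create a twofold median, however, a large share of the genes would have to start near the detection limit.

Here, about 55 of 60 start at 2–30 RPKM with hundreds of reads or more. Their counting error is roughly 10% or less, and the substitution never touches them. The median lies between the 30th and 31st ranked ratios. Even if all five remaining genes were falsely sent from the bottom of the ranking to the top, it would move by only five ranks and remain among well-measured values. A mean could be badly inflated, but this median should shift little.

The 36-hour filter could favour genes whose expression climbs during development. That matters when generalizing to excluded genes, or claiming that the rise is peculiar to Notch-inhibited genes, which would need comparison with other retained arch genes. It does not appreciably distort these ratios, because the set was defined independently and was not selected on the measured 20-to-28-hour change.

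The observed median should therefore be close to the true median for these genes: about a twofold rise in relative transcript abundance from 20 to 28 hours, with no material inflation from low starting values.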